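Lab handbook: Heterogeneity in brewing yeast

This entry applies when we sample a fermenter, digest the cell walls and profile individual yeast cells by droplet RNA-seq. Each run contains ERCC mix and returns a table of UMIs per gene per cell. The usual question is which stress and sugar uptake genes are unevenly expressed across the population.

Use a calculated Poisson noise floor, leaving out the spike-ins.

1. Delete the ERCCs, because they can be much noisier than yeast transcripts and would inflate a fitted curve.
2. Sum each cell's remaining counts as N_i, because endogenous noise is nearly Poisson only after allowing for depth.
3. From gene counts k_i in n cells, obtain M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Score by V/M, because sampling gives about 1.
4. Verify V ≈ M using droplets of uniform yeast RNA, because experience elsewhere is mixed.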